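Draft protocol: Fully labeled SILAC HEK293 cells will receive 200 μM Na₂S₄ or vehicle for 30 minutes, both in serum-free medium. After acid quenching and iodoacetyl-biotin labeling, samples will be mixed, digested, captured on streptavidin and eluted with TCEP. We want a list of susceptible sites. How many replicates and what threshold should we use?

Comments: Serum withdrawal might seem a confounder, but both arms undergo it.

Replication helps only if there is a response, and a brief treatment may produce none when it depends on an intermediate reaction. That probably contributes to the flat profiles that NaSH or Na₂S can give, although labs differ, and users of those salts should pilot them beside polysulfide. Your donor is itself a polysulfide. It modifies reduced thiols without prior oxidation, so proceed as drafted.

1. Run four replicates with label swaps, and require quantification in three.
2. Discard eluted peptides lacking cysteine.
3. Divide each ratio by the median for non-cysteine peptides in the unenriched input.
4. Call increases of at least 1.3-fold with p ≤ 0.05 in a one-sample t-test of log ratios, expecting most peptides to rise.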